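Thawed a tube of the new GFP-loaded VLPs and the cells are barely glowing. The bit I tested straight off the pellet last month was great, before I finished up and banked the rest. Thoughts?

My best bet is freeze-thaw damage, especially if they went down in plain PBS. Freezing can rupture or clump particles, so delivery collapses even though the GFP survives. The other strong candidate is whatever finishing up involved, since your good sample skipped that too. A 0.22 µm filter can remove much of an incompletely resuspended pellet, and spin concentrators, second spins and simple dilution all reduce the dose. If you filtered after testing, I'd suspect that first.

To tell them apart, thaw another tube, mix gently and read its GFP fluorescence against a buffer blank, before and after five minutes at 3,000 × g. Compare with any retained starting material, allowing for volumes, or blot for GFP and the structural protein. Little signal to begin with means the particles were lost in processing or stuck to the tube. Signal that spins out means aggregation. If plenty stays in suspension, pellet it under your original conditions: GFP left in the supernatant points to ruptured particles, while GFP in the pellet suggests they are intact but entering poorly.

Alongside that, try one, three and ten times your dose on healthy cells, matching last month's density, imaging settings and any enhancer. Match the timing too, because delivered GFP protein fades, and a signal that is bright at six hours can be faint by 48. If a higher dose works, the bank is still usable. Otherwise I'd make a fresh prep, as damaged particles rarely recover.

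Next time, filter the harvest at 0.45 µm before pelleting, let the pellet soften on ice for a few hours, and resuspend aseptically in HEPES-buffered saline with 5 to 10% sucrose or trehalose. Snap-freeze single-use aliquots in low-binding tubes, store at −80 °C and thaw quickly. Save a little from every step, and compare one frozen aliquot with an unfrozen one before banking the rest. If they still won't tolerate freezing, keep them at 4 °C and use them within a few days.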